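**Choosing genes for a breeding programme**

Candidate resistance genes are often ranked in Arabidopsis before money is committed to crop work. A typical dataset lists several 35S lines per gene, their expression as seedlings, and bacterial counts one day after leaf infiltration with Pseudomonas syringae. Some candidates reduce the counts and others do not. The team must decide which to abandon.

A negative result counts against a candidate only if its product was in excess during the test. Seedling values cannot establish this. Infection may induce the native gene, while 35S output may sink, persist or increase. Laboratories differ for reasons still unknown, so check every construct.

Measure total transcript and protein in the leaves used for counting, with infection-stable references. Divide each infected transgenic value by the matched mock value to obtain retention, and by infected wild type to obtain overexpression. Classify ineffective candidates lacking a protein excess as unresolved before discarding any.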